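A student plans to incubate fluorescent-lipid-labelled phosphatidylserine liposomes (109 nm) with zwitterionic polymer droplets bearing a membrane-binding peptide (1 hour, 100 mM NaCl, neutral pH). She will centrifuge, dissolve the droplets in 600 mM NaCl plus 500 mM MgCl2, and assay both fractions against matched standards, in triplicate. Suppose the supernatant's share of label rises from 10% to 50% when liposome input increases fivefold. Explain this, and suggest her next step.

The shares are easiest to interpret as amounts. If the original input is one unit, the droplets take 0.9 and leave 0.1. At five units, they take 2.5 and leave 2.5. Uptake has therefore risen about 2.8-fold while free liposomes have risen 25-fold. Constant partitioning would preserve the shares, whereas a limited supply of accessible peptide or droplet surface would give this pattern.

One possible distortion is that magnesium aggregates and can fuse phosphatidylserine liposomes, altering their fluorescence. However, it is added after the fractions have been separated, so it cannot move label between them, and standards in the same salt and polymer account for changes in signal. The supernatant-to-droplet ratio moves from 1:9 to 1:1, so an artefact would need a ninefold, loading-dependent bias that the standards missed. That is unlikely.

Centrifugation could also misassign material. Free 109 nm liposomes barely sediment at the modest speeds that collect droplets, but a heavy liposome coating might keep some droplets small and suspended. To explain the result without any fall in binding, over 40% of the bound label would have to stay up. A loss that large should show as a cloudy supernatant or a smaller dense phase, and nothing described suggests it.

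The likeliest explanation is that the droplets are approaching their binding capacity, leaving excess liposomes in solution. A simple saturation curve through the two points gives a rough capacity of 2.7 times the original input, though it does not show whether binding is at the surface or inside. Her next step is to titrate liposomes at a fixed droplet amount and plot bound against free to locate the plateau, then repeat the high input with more peptide-bearing polymer. Scaling the droplet amount about fivefold should bring capture back towards 90%.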